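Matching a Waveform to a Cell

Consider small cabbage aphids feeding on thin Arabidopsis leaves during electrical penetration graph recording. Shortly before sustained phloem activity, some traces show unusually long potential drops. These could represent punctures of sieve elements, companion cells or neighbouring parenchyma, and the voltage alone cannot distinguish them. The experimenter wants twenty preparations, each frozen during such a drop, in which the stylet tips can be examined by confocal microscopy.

The usual choice is to douse the aphid with liquid nitrogen, but the impact tends to carry it away and pluck its stylets from the tissue. The leaf is then preserved with its marker missing.

Instead, chill the insect through the blade. Mount the leaf and the wire's contact on one rotating support, allow the aphid to settle on the underside, and turn it to hang downward. When the running trace shows the drop, pour onto the upper surface. Immediately add powdered dry ice, then sever the leaf into 95% ethanol at −78.5 °C. After at least two days there and one at −20 °C, warm it gradually. Inspect every leaf, as the body usually breaks off even when the stylets stay, and dissect from above to image the tips.

Success remains modest, with stylets retained in one attempt out of two or three. Twenty preparations therefore demand 40 to 60 freezes before allowing for dissection losses. The preference for this orientation reflects bench experience rather than measurement, so confirm the yield on a few leaves.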